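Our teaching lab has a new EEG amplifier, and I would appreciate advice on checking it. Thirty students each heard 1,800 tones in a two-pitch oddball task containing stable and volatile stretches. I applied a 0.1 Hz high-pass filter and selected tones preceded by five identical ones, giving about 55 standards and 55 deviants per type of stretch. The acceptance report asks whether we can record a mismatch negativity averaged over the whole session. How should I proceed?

Your current selection is suitable. It becomes a liability when the question is whether mismatch differs between stable and volatile stretches, since that contrast is smaller and about twice as noisy. Accepting tones after only two repeats then supplies much-needed trials.

Your report concerns the overall response, which is large and draws on about 110 trials of each type before rejection. Keep the five-tone criterion, remove artefacts and pool the stretches. Subtract each student's standard average from their deviant average, then test the frontocentral amplitude against zero in a window chosen beforehand.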